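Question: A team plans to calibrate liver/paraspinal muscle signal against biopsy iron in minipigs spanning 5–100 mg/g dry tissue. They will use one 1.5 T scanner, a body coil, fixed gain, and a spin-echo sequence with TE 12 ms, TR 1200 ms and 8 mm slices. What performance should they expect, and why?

Model answer: One signal is being divided by another, which does harm when the reference varies substantially in ways the measurement doesn't share. Protein interaction screens, for example, can bury true partners by dividing by expression levels that rise faster than background does.

Muscle can similarly degrade a liver calibration, scattering the estimates when the scanner is stable and TR is short, possibly because muscle recovers too little signal between pulses. This team, however, will use TR 1200 ms. At that timing the ratio performs as well as liver alone or slightly better, and with TE 12 ms it reaches about 115 mg/g.

They should expect a usable calibration throughout their range, with most estimates within roughly a third of biopsy, although that figure rests on limited evidence. They should proceed with matching 10 × 10 mm regions and fit ln(iron) = a + b × (liver/muscle).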